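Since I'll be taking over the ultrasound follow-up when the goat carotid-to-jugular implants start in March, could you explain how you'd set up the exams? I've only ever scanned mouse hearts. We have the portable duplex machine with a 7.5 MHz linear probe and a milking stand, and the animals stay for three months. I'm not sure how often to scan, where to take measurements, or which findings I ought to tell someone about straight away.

I'd scan them awake on the milking stand before surgery, within a day or two afterward, at weeks one and two, then fortnightly, including just before termination. Your probe is well suited. Start training them with feed a couple of weeks ahead, which gives you practice and avoids sedation altering flow. Allow about 30 minutes each.

Clip the neck, keep the head straight, and feel for the thrill first. Use plenty of gel and very little pressure because the jugular collapses easily. Start at 3 to 4 cm depth with a high velocity scale, and sweep the whole circuit in cross section and lengthwise, in grayscale and then color.

Record diameter and peak systolic and end diastolic velocities in the carotid 2 cm upstream, the arterial anastomosis, midgraft, the venous anastomosis and the jugular 2 cm downstream. Spend longest at the venous end, where narrowing usually develops. Keep the Doppler angle at 60 degrees or less. For volume flow, use a straight midgraft segment, open the gate across the lumen, and average three readings using time-averaged mean velocity. Fast, somewhat turbulent flow throughout diastole is normal.

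Ask now whether both sides will be grafted. One is preferable, because with two, both jugulars can narrow within about a month and cause brain edema. This may not happen in your model, so check both veins weekly in any goat with two grafts. Tell the vet straight away if both narrow, even in a bright animal with good graft flow, and scan more often.

Call the surgeon and vet immediately for absent flow or thrill, thrombus, an expanding swelling, a pseudoaneurysm, or perigraft fluid with heat or fever. The same goes for a goat that is bleeding, breathless, dull or off feed, or has head swelling, head pressing, unsteadiness, blindness or seizures. Report the same day a focal doubling of velocity, narrowing of 50% or more, loss of diastolic flow, or a flow drop over 25%. These thresholds come from human dialysis access and anastomoses normally run fast, so each goat's trend matters most.

Fresh ePTFE can hold air that blocks ultrasound for the first few days, so check the outflow vein and lower the color scale before calling an occlusion. Save a preset, and keep labeled clips from every site.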